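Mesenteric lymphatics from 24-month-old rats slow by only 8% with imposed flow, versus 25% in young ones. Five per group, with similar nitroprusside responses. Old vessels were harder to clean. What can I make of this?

It suggests that ageing weakens flow-mediated inhibition, which is biologically plausible. Similar nitroprusside responses argue that the muscle still responds to NO, pointing to the endothelium, but they can't separate ageing from damage during cleaning.

First look at individual animals, the confidence interval for the difference, and absolute rates, since five per group is small and slow vessels have less room to slow. Check diameters too, because wider vessels see less shear at equal flow. Compare valve counts as well, since even healthy segments with three or four valves often barely respond to gradients up to 4 cmH₂O.

Next time, use two-valve segments, clean both groups minimally and test acetylcholine (1 µM), then flow before and after L-NAME (100 µM). A preserved acetylcholine response would favour a specific flow-sensing defect, provided shear is comparable. If it's reduced too, use propidium iodide to look for endothelial injury. For now, report a blunted flow response without assigning a mechanism.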